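When are three answers worth no more than one? Imagine identifying a lake bacterium from its gene sequence. You build a family tree, resample the data, and try another algorithm, and each time you get the same genus. But every run used one reference alignment, and a few misplaced bases there can fool them all.

Or imagine checking a fluorescent reporter with an antibody against the protein it should track. The signals overlap beautifully. If the reporter retains a scrap of that protein, though, you may just be seeing one molecule twice. In neither case was the confirmation free to disagree.

Keep that in mind for this plan.

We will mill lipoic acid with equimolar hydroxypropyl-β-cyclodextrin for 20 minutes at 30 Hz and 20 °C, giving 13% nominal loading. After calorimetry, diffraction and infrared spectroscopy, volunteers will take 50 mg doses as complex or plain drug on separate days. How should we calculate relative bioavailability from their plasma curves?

You would divide each curve's area by its dose. But that dose is backed only by tests with a common dependence, and those can reassure you in unison. Loss of crystallinity feeds all three, as the alignment feeds every tree, and, like the antibody, they can approve whether or not the product is right. If drug is missing, you will underestimate the complex's bioavailability.

And it can be missing. Short, thermostated milling can cost about 40% of lipoic acid, probably through heat and shear where the balls strike. The evidence is narrow, so measure your own batch. Before anyone is dosed, assay intact drug by HPLC beside an unmilled mixture. At 60% recovery, 50 mg takes about 640 mg of powder instead of 385 mg. Better arithmetic won't remove degradation products, however, so with a loss like that, compare spray-drying and freeze-drying, and then divide each area by the assayed dose.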